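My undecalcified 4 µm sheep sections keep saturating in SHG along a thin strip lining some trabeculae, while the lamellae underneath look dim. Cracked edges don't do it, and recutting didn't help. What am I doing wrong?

You're probably doing nothing wrong in cutting, as that strip is most likely deep osteoid. This unmineralized collagen lines forming surfaces and tends to be brighter in SHG than the bone beneath it, despite having fewer fibrils. Its molecules appear to be ordered already, which is enough for SHG, while mineral may dim the bone's signal. That would explain why only some trabeculae have it, why it survives recutting, and why cracked edges don't light up.

I'd work through it in this order:

1. Set your exposure on the brightest seam in the study. Lower the power or gain until it peaks at about 70 to 80% of the detector range. SHG scales with power squared, so 30% less power roughly halves the signal.

2. Recover the dim lamellae by averaging four to eight frames at 12 or 16 bits. If they're still too weak, take a low and a high exposure of each field, with the same pair of settings for every specimen. Keep the high one below the detector's overload limit.

3. After SHG, map mineral on the same section by backscattered electron imaging or calcium mapping. Align on osteocyte lacunae, since the osteoid edge can be invisible in backscatter. Expect a seam with little or no mineral, typically around 5 to 15 µm wide. For a quick check, stain an adjacent section with Goldner's trichrome or von Kossa with a counterstain. Osteoid should form a similar seam, often under plump osteoblasts, though the boundaries won't match exactly. If the sheep had a recent fluorochrome label, it should lie near the strip's deep edge.

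4. If the strip proves mineralized, rotate the slide or polarization by 45° and 90°. Surface lamellae aligned with the polarization can far outshine their neighbors, in which case the brightness will shift to other surfaces. Circular polarization removes most of that effect. Osteoid also varies with angle, so let the mineral map decide its identity.

5. Analyze the seam and mineralized bone separately, taking the mineralization front from the mineral map, since the SHG outline includes osteoid. Otherwise, animals with more bone formation will appear to have brighter matrix. Your saturated images remain useful for locating seams, but clipped pixels can't give intensities and may exaggerate widths.

Keep the spare sections away from acidic solutions and EDTA before imaging, since sections this thin lose mineral quickly, and with it the boundary you want to confirm.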